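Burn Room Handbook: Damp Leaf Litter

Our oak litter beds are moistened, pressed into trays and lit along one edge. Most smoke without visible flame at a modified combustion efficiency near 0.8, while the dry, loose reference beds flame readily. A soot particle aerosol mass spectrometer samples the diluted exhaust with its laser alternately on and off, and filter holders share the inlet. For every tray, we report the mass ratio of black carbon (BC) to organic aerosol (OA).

1. Fit every carbon cluster up to C₂₅⁺ at high resolution. At m/z 60, separate C₅⁺ from C₂H₄O₂⁺, because this organic fragment is abundant in biomass smoke.

2. Count only C₁⁺, C₂⁺, C₃⁺ and C₄⁺ as BC, for damp and dry trays alike. This step matters most. The laser appears to char smoldering organics, so adding every cluster can make BC about ten times too high. The customary C₁⁺–C₅⁺ sum also fails, since C₅⁺ leads the excess. Neither careful fitting nor laser-off subtraction removes carbon ions created by the laser.

3. Set C₁⁺ to the measured C₃⁺ multiplied by the calibrant's C₁⁺/C₃⁺ ratio, because organics also contribute at m/z 12.

4. Compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE) from nitrate-equivalent signals. CE is collection efficiency, and RIE is relative ionization efficiency. Derive RIE from these same ions so that calibration and sample match.

5. Divide by OA from the identical laser-on intervals. Laser-off OA tends to be lower and would raise the ratio.

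6. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency to identify affected trays. Expect less than about a third for flaming beds. Values approaching 0.9 with strong C₅⁺ suggest the artifact.

7. Measure thermal-optical elemental carbon (EC) and organic carbon (OC) across our burn conditions. Subtract the OC on a quartz filter behind Teflon to correct for adsorbed vapor. Compare four-ion and all-cluster BC/OA with EC/(1.8 × OC), replacing 1.8 with measured OA/OC when available. Both should roughly match for flaming trays, but only the four-ion ratio for smoldering ones. A single-particle soot photometer is less independent because its laser may also char organics.

Keep the filter check, because support for the cutoff is limited and concerns the ratio rather than absolute BC. Never transfer it unchecked to fullerene-rich soot, whose large clusters are real refractory carbon.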